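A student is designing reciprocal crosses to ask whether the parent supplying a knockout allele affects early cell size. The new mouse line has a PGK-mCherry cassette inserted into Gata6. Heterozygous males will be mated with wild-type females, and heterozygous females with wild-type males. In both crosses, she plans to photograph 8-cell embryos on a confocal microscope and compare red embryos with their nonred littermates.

**1. Why might the nonred controls be misleading?**

A constitutive promoter does not guarantee early visibility. In mouse embryos, paternal PGK-mKO2 at Pou5f1 is weak until the 8-cell stage, and paternal PGK-EGFP at Sox2 is weak until the blastocyst stage. Neither timetable can be assumed for Gata6, but a similar delay would hide carriers among her controls.

**2. How should she test the cross with carrier fathers?**

She should image individual embryos at fixed settings at the 8-cell stage, then daily through the late blastocyst stage. After scoring each as bright or dark, she should genotype it by PCR. About half should be carriers, and the test is whether those same embryos were red at the 8-cell stage.

**3. Does agreement there validate both crosses?**

No. Carrier mothers can deposit fluorescent protein in eggs and so label noncarriers, which makes a separate pilot necessary. She should group by colour only in a cross where 8-cell fluorescence matches genotype, and otherwise genotype each embryo after measuring its cells.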